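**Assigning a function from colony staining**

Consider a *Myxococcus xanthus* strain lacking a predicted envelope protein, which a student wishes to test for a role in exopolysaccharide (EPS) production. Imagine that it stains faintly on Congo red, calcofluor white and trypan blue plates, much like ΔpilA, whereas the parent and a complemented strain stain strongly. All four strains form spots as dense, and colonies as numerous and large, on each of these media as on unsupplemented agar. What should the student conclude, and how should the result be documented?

The student should conclude that the mutant has reduced EPS.

Staining speaks to EPS provided that the cells grow properly on the dye. This condition sometimes fails. Congo red at 20–30 µg/mL inhibits the ΔmrtX mutant of *M. xanthus* more than its parent, although that mutant shows no EPS defect with the other two stains. A feeble spot of such a strain could be wrongly classed as EPS-deficient, and complementation would seem to agree, because it brings back dye resistance.

In the present example, every strain grows as well on the dyes as off them. The faint spots are fully grown spots that bind little stain, so the ordinary interpretation applies. Complementation also carries its usual meaning. With no growth inhibition to reverse, the return of staining ties the phenotype to the deleted gene.

The result is documented by the standard procedure.

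1. Make plates of 0.5% CTT and 0.5% agar. Supplement separate batches with Congo red at the concentration already used, 50 µg/mL calcofluor white or 20 µg/mL trypan blue, and leave one batch plain.
2. Bring the parent, mutant, complemented strain and ΔpilA to 3 × 10^8 cells/mL, and place 20 µL of each on every plate.
3. Keep the plates at 33°C for five days.
4. Photograph calcofluor white plates under ultraviolet light and the rest under white light, holding exposure constant across strains.
5. Display the mutant between the positive and negative controls, and include the plain plate so that readers can see the growth for themselves.

The stains are qualitative, so the description should give the direction of the change without attaching a percentage. No further work on dye tolerance is needed. The student should report that the deletion reduces EPS and that complementation restores it.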